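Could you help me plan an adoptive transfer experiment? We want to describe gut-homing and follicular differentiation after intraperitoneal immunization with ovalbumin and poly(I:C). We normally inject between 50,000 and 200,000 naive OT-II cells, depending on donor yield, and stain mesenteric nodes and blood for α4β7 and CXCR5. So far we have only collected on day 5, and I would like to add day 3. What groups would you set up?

Start by comparing fixed transfers of 5,000, 50,000 and 200,000 cells in day 3 nodes, with matching day 5 groups. You might expect crowded cells to express less α4β7, but your usual doses enlarge the early positive fraction, and day 5 conceals this. Quantify the excess over the lowest dose, with confidence intervals. Don't expect fewer cells to boost CXCR5 or egress. If early blood staining requires many cells, retain the 5,000-cell node group and label that phenotype dose-dependent. This guidance rests on one system, so retest if yours changes.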